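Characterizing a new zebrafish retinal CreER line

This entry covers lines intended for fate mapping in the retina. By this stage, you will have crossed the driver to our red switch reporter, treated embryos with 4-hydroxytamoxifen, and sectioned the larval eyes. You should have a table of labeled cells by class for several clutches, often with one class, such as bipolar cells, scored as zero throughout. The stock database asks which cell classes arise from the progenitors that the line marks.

1. Leave each zero provisional. A reporter that expresses poorly in bipolar cells hides them even after recombination, and does so in every clutch.
2. Examine the same reporter after ubiquitous or germline recombination. If bipolar cells stay dark there, your zero says nothing about the driver.
3. Repeat the induction with a reporter inserted elsewhere, keeping driver, dose and timing unchanged, so that differences point to the reporter.
4. Record a class as captured if either reporter clearly labels it. Record it as spared only with a reporter shown to display it.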